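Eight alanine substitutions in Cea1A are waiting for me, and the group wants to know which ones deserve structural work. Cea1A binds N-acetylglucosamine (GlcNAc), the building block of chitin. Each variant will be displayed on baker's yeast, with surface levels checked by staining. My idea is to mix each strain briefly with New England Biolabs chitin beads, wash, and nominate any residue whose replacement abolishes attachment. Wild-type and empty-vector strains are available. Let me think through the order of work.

I can't recognize lost adhesion until the wild type adheres. On these beads as supplied, baker's yeast displaying Cea1A give no specific attachment in a brief assay, so harmless substitutions would look as dead as damaging ones. Partial chitinase digestion gives efficient wild-type binding while non-displaying cells still stick poorly. Bead preparation therefore comes first.

1. I'll put aside some untreated beads and digest the others with mixed endo- and exochitinases from *Trichoderma viride*. The right exposure still has to be worked out, so my opening range is 0.1–1 mg/mL at pH 6 and 25 °C for 15, 60 and 240 minutes.
2. I'll wash every batch well, since released sugars could occupy the binding site.
3. I'll fluorescently stain the wild-type and empty-vector cells, suspend them in SC-4 yeast medium with 10 mM CaCl₂, and mix each 3:1 with each bead batch, including the untreated one.
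4. To 200 µL of mixture I'll add 1 mL of the same medium, invert, and wait two minutes. Then I'll invert again, allow ten seconds for settling, and draw off the supernatant. I'll repeat that wash once.
5. I'll count free and attached cells in ten fields and calculate attached cells per bead. Cea1A causes clumping, so a cluster lying near a bead won't qualify.
6. I'll choose a digest that gives strong wild-type binding, and confirm that free GlcNAc competes. If empty-vector cells stick, I'll lower that background first. If nothing binds, I'll vary the digestion and check display, calcium and binding to a defined GlcNAc ligand.
7. I'll then run all eight variants on one batch of the chosen beads, with both controls alongside.

The variants I send for structural work will be those that display normally but lose attachment to digested beads.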